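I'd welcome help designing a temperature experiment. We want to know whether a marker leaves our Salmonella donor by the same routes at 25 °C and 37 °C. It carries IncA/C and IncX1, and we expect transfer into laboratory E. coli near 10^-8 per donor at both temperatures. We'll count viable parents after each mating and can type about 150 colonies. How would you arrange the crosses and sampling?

Slower growth in the cold is the usual concern, but your viable counts will let you track that.

I would think harder about comparing two conditions when each yields only a trickle of events. Those events may be a mixture of rearrangements, and the strain used to collect them can colour the mixture. If it yields mainly one kind under both conditions, a real difference can disappear from view.

You might see fusions at both temperatures, for instance, and conclude that temperature is irrelevant while missing a change in transposition. Matching frequencies wouldn't reassure me, since they can conceal different products.

The recipient can govern what you recover, even if all your candidates are recA⁻ E. coli. We don't know why, and other groups' findings are mixed, so build the check into your design. Use DH5α, HB101 and a counterselectable non-K-12 strain, dividing each of four independent donor cultures among all six combinations of strain and temperature. Type 25 colonies per combination for the marker and both replicons, and compare representative plasmids with the donor's. Judge temperature within each recipient, remembering that these numbers will reveal only large shifts.

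Afterwards, transform each product into a single plasmid-free host and re-mate at both temperatures, into a common recipient and the one it came from. A jump in frequency, which can reach a millionfold, would suggest that rearrangement limited the first cross, and would let you examine temperature's effect on conjugation separately.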